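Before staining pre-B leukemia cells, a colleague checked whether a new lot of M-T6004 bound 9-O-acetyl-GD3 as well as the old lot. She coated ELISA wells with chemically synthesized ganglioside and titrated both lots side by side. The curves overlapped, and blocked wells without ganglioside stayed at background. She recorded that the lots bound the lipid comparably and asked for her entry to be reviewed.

Rejecting this result as possible glycoprotein binding would be a mistake. That concern arises with leukemia cells and their lysates, where M-T6004 can recognize many proteins, among them sialylated nucleolin at roughly 100 kDa and a species at roughly 75 kDa. Her antigen was synthetic, so no cellular proteins entered the wells, and the blanks exclude binding to the blocker.

Her conclusion stands. She should fit both curves, confirm that their midpoints and plateaus meet the usual acceptance limits, and release the new lot.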